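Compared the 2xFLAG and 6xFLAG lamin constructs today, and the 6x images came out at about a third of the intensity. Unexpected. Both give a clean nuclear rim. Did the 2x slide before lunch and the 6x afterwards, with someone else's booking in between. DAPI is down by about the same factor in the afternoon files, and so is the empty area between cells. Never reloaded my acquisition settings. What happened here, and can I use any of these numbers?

Almost certainly I imaged the afternoon slide with the previous user's settings. The tag can't dim DAPI or the empty area between cells, so a similar drop in all three points to acquisition. I can't use these intensities to compare the constructs, although the clean rims do show that both localise properly.

The quickest check is to compare metadata from a morning and an afternoon file. Exposure, gain or binning is likeliest because both channels changed together, followed by illumination power, objective, pinhole and bit depth. If those match, I'll reimage the 2x slide, since a manual attenuator or other light-path change may not be recorded.

If only exposure differs on a camera and nothing is saturated, I can subtract the dark offset and divide by exposure time for a provisional comparison. Normalising to DAPI suggests the constructs are roughly similar, but that is too crude to report.

The real fix is to reimage both slides in one session, keeping them cold and dark until then. I'll reload my settings, set exposure on the brighter slide and measure background-subtracted rim intensity in 30 to 50 nuclei each from fresh fields. The 6x needn't be three times brighter, since antibody crowding and expression level also matter.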